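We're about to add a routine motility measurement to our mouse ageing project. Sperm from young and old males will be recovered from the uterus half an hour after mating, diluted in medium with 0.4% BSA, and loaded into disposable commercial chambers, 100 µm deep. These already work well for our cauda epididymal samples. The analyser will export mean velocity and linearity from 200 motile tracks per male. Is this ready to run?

Your confidence in the chambers comes from a different sort of sample than the one you will load. Adhesion depends on the cell as much as the wall, so good behaviour by cells that rarely cling says little about others. And a cell that clings while moving can pass an automatic motility filter unnoticed.

If your uterine sperm do this, straight-line velocity and linearity will both read low. Should age affect their stickiness, you could report a decline in swimming that isn't there, or miss one that is.

On ordinary glass the problem is known. BSA leaves only a small minority of epididymal mouse sperm attached, yet about 75% of fresh ejaculated ones stick by the head, probably because accessory secretions have modified them. Your commercial surface may be better or no better, so it needs one test before you start.

Load a fresh uterine sample and watch the videos yourself, classing motile sperm as free, intermittently attached or continuously attached. Alongside, run the same sample on plain glass and in a homemade chamber with both faces carrying dried, rehydrated 0.5–1% agarose. Keep the disposables if the two attached classes total roughly 10% or less and beating is normal. Otherwise use the agarose, provided it meets that standard, and calculate kinematics from tracks without attachment.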